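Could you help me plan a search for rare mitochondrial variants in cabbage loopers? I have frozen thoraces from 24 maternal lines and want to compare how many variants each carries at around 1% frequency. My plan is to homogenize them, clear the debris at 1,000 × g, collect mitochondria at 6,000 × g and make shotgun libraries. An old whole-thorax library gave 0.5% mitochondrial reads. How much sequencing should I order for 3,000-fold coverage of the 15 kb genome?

Change the preparation before ordering. Plenty of moth thorax nuclear DNA stays suspended at 1,000 × g, so your 6,000 × g pellet may be no better than whole tissue. You need 45 Mb of mitochondrial sequence per line, which at 0.5% means buying 9 Gb.

Use that second spin for cleanup, then pellet mitochondria from its supernatant at 13,000 × g. Give each spin 10 minutes at 4 °C.

Because the best force may differ between species, divide spare cleared homogenate among 2,000, 4,000, 6,000 and 8,000 × g, following each with 13,000 × g. Run mitochondrial and single-copy nuclear qPCR on both pellets and on unspun homogenate. Adopt the force with the highest final mitochondrial-to-nuclear ratio that leaves enough DNA for a library.

Next, sequence a pilot, since qPCR can overstate the gain. Divide 45 Mb by the pilot's mitochondrial read fraction. If that were one quarter, you would order 180 Mb per line, plus a margin for duplicates. Map against both genomes, because leftover nuclear copies of mitochondrial genes can mimic rare variants.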